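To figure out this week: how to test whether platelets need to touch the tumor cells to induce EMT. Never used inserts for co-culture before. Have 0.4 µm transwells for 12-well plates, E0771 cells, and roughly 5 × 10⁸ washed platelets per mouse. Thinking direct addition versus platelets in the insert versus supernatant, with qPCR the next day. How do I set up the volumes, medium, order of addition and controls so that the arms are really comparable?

I'd activate one batch of platelets and split it three ways. Otherwise, a negative insert could just mean that platelets need contact to become activated.

1. Seed about 5 × 10⁴ E0771 per well, then change to DMEM with 0.5% FBS the night before. They detach easily, so pipette gently.
2. Activate platelets at 5 × 10⁸/mL in Tyrode's with 0.5 U/mL thrombin for 15 minutes at 37°C, then quench with hirudin. Aliquot into 100 µL doses before activating, because clumps won't divide evenly.
3. For supernatant, spin doses at 2,500 g for 10 minutes, then clear at 13,000 g for 5 minutes.
4. Give every well a prewetted insert, with final volumes of 1.5 mL below and 0.5 mL above. Add the lower contents first, then the insert, avoiding trapped bubbles.
5. Put one dose below for direct contact, one above for separation, or one dose's supernatant below. Duplicates use 3 × 10⁸ platelets, so one mouse covers a run.
6. Include buffer with thrombin and hirudin, plus 2 ng/mL TGF-β1 above or below to check diffusion.
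7. At 24 hours, wash and measure Serpine1, Snai1 and Fn1, with Pf4 for carryover. Repeat with three mice.

E0771 are already fairly mesenchymal, so confirm that TGF-β1 moves your markers first. If only direct addition works, that supports contact or close proximity. Adding the washed, activated pellet is a good follow-up.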